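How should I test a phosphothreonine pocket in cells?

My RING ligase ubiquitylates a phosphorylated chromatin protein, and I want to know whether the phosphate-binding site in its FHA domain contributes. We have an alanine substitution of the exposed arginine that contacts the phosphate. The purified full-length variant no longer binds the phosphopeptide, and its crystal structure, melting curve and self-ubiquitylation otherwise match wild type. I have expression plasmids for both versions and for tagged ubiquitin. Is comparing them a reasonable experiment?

Most people would start by transfecting the point mutant beside wild type, and here that is the right choice.

Such comparisons become misleading when a substitution damages a domain's fold and the damaged domain impairs the rest of the protein. A dispensable domain can then look essential, which is why a test of whole-domain necessity normally starts with a precise deletion that spares the linkers. Your variant, however, has an intact structure, normal stability and a working RING. You are also asking about one pocket, and a validated surface substitution addresses that directly. Go ahead as follows.

1. Set up cells with wild type, the arginine variant, an inactive RING mutant and empty vector. The last two show how much modification comes from the cells' own ligases.

2. Adjust the plasmid amounts until the ligase bands are comparable, keeping total DNA constant. Check substrate levels in the inputs as well.

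3. For binding, lyse gently with phosphatase inhibitors, immunoprecipitate the ligase and probe for the chromatin protein. Make sure your extraction releases that protein equally in every sample.

4. For modification, use parallel cultures expressing tagged ubiquitin. Denature the lysates, recover the ubiquitin under conditions suited to its tag, and blot for the substrate.

5. Test phosphate dependence from the other side by changing the substrate's threonine to alanine. Repeat the comparisons in independent transfections.

If the arginine variant loses both binding and modification, conclude that the pocket contributes to recruitment and ubiquitylation. If it retains both, the pocket is unnecessary under these conditions. If only co-precipitation falls, a contact too weak to survive washing may still support modification. If only modification falls, the pocket may help position the substrate.

Word your claim in terms of this pocket, this substrate and the expression level you used. You do not need a deletion construct to make it.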